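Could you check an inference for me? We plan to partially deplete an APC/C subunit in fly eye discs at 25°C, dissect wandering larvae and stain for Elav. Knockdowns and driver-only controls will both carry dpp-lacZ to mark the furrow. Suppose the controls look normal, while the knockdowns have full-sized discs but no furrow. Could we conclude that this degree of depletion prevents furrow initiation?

Your conclusion concerns depletion alone, yet every animal will develop with a measuring tool inside it. Such tools can act on the process they report, and need not act equally on normal and compromised cells. In yeast, a tagged fragment used to follow prion aggregates can erase the size difference caused by a mutation, possibly by attracting proteins that break aggregates up. Giving both strains the tracer doesn't cancel its influence.

Your tracer is dpp-lacZ, and here the known error runs the other way. Although healthy discs tolerate it, it can worsen a partial APC/C knockdown so that a furrow which would have advanced poorly never forms. The reason is unsettled. You could therefore report an initiation failure when depletion alone only impairs progression.

Before concluding anything, raise four genotypes at 25°C, as siblings if possible: driver alone, driver with reporter, driver with RNAi, and driver with both. Score them by Elav and furrow morphology, recording the fraction with a furrow. Name the defect from the reporter-free knockdown, where posterior medial photoreceptors would show that initiation occurred, and measure Dpp activity in that genotype by phospho-Mad staining. If the furrow vanishes only when RNAi and reporter are combined, treat the reporter chromosome as a modifier.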